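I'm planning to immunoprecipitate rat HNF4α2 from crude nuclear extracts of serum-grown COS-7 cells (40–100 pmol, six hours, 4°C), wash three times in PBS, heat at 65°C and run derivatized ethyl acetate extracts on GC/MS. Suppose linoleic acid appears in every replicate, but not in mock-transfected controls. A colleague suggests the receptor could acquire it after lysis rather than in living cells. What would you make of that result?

The mock controls show that recovery of linoleic acid depends on the receptor, which argues against contamination from antibody, beads or solvents. They do not show when binding occurred, since loading in the lysate would also require the receptor.

The colleague's mechanism is possible on grounds of supply. Filling 40 to 100 pmol of receptor takes only about 11 to 28 ng of linoleic acid, which a crude extract could provide. To overturn the interpretation, however, most of the recovered ligand would have to enter after lysis. The receptor would either have to remain empty in cells supplied with serum fatty acids, or lose a different ligand and replace it in the cold.

The first is unlikely for a hydrophobic pocket that readily captures fatty acids during expression. The second requires opening an enclosed pocket, which should be slow at 4 °C without detergent. Survival through three washes is consistent with slow release, although it does not exclude exchange over six hours. Moreover, a receptor that selects linoleic acid from a lysate would probably also select it in the cells that supplied that lysate.

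The likeliest reading is therefore that HNF4α2 bound linoleic acid in the living cells, with some later exchange possible. Adding deuterated linoleic acid at lysis, at about the extract's free concentration, would measure that contribution. Mostly unlabelled ligand on the receptor, despite substantial labelling of the free pool, would confirm prior loading. Binding alone would not show that the ligand regulates activity.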